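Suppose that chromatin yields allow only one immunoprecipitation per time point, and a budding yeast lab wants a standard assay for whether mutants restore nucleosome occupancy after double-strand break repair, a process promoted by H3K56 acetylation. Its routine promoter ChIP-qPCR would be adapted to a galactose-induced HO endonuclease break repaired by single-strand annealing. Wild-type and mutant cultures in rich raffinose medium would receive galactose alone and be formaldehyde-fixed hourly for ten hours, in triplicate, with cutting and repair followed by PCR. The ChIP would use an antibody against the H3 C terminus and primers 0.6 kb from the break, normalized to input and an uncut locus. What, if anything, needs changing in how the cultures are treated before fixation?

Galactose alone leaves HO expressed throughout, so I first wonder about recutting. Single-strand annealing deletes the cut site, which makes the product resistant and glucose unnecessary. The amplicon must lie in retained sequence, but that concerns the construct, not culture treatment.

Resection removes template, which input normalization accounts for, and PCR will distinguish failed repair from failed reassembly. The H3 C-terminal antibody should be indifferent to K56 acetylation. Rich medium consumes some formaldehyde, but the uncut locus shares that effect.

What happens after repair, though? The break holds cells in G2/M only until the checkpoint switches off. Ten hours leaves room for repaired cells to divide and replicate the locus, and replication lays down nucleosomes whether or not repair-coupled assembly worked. For that to hide a defect, though, replication would have to follow repair so closely that none of my samples fell between them. A cell stalled in G2/M still has to release its checkpoint, divide and cross G1, which should span at least one of my hourly intervals and quite possibly more. Since PCR tells me when each strain forms the product, I can look for H3 returning at that stage. Even if a defective mutant eventually caught up through replication, the earlier stretch of repaired DNA with low occupancy would remain in the time course. A single ten-hour endpoint would be vulnerable, but this lab is collecting the whole curve.

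Nor does the signal need chemical protection. Deacetylases may strip K56 after deposition, yet that leaves H3 on the DNA with its C terminus available to the antibody. The fall and recovery that I want to measure will be visible however briefly the acetylation lasts.

So the cultures need no additional treatment. I would induce wild type and mutants with galactose alone, fix them on the stated schedule, and judge reassembly from normalized total H3 plotted alongside repair.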